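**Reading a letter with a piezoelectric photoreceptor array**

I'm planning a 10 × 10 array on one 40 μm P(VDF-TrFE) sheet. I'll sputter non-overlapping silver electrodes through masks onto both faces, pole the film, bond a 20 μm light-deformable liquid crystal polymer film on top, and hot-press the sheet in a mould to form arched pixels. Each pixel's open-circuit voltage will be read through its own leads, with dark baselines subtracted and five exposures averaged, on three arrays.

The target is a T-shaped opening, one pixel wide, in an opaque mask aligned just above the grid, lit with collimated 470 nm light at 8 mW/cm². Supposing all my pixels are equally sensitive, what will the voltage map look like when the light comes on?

I'm treating one continuous sheet as a hundred separate sensors, so I want to know what permits that. Patterned piezoelectric arrays, classically made from ceramics, rely on an insulating material, stable polarisation and limited mechanical coupling between elements. Stiff ceramics often need dicing to achieve the last of these. Does this polymer qualify without cutting?

My first worry is that charge or stress could reach unlit neighbours. P(VDF-TrFE) is an excellent insulator, and I take the non-overlapping electrodes to mean separate pads and leads for each pixel, so charge has little opportunity to spread. Mechanically, the laminate is only 60 μm thick and bends easily, allowing each arch to accommodate its own deformation. Neighbours would need a substantial fraction of the lit signal to obscure the letter, and I would expect much less. Collimated light through a nearby mask should add little spill.

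Next I wonder about heat, because this material is also pyroelectric. At 8 mW/cm², I roughly estimate a rise of a few degrees, which could contribute appreciably to the voltage. However, heat should spread only about a millimetre or less through such a thin polymer before being lost to the air. For moulded, individually wired arches, presumably millimetres across, that contribution stays mainly in the lit pixels.

Finally, I ask whether the polarisation survives pressing, since this polymer has a much lower Curie temperature than common piezoelectric ceramics. Pressing near or above roughly 100°C could weaken it, but forming well below that avoids the problem. With working, equally sensitive pixels, any partial loss changes the amplitude without changing the pattern.

I expect a clear T, one pixel wide, when the light comes on. The illuminated bar and stem should give similar voltages, while the masked pixels stay near baseline, with at most faint signals immediately beside the letter.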